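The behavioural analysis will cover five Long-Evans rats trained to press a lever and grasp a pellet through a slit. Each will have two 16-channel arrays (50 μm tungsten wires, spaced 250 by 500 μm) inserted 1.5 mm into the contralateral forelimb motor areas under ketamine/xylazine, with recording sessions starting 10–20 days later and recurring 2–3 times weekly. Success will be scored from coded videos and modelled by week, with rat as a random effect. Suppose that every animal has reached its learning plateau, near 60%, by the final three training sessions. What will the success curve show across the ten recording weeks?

Picture the experiment from the rat's side. It has practised until the reach is stable, then undergoes anaesthesia and a craniotomy. For a few days it is sore, and the cortex around the wires is swollen. By the time we test it, 10–20 days later, the anaesthetic is long gone, the acute swelling has largely resolved, and it should be eating and moving normally.

Have we damaged the cortex it needs for grasping? Each 50 μm wire occupies about 0.002 mm² within a grid cell of 0.125 mm², or roughly 1.6% of the tissue under the array. All 32 wires displace about 0.1 mm³. Neurons next to a wire experience torn capillaries and then a glial sheath, so the affected volume will be several times larger, but most of the network and its descending output survive. Lasting reaching deficits generally require losing a substantial part of the forelimb representation. A major bleed, compression or infection could do that in an individual rat, but we wouldn't expect it from routine insertion. Later scarring is more likely to cost us recorded units than to cost the rat pellets.

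Could it lose the skill through the layoff and the lighter schedule? Well-learned reaching is retained over weeks, and two or three sessions a week should maintain it. The unfamiliar headstage and tether may make the first sessions clumsy, perhaps by several percentage points, but the rat should adapt quickly. Since it had already reached its plateau, we also have little reason to expect further learning.

We should therefore see an essentially flat curve near 60% across the ten weeks, possibly with a small initial dip that recovers within a week or two. Individual rats will fluctuate around their own preoperative levels, and the effect of week should be close to zero.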